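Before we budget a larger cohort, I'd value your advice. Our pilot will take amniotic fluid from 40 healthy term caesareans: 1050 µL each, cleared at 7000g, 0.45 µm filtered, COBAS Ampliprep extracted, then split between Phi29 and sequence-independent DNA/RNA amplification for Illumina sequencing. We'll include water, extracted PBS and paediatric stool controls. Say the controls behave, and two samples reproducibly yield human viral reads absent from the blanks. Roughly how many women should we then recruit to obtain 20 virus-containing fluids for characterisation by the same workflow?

Two in 40 is 5%, but I want to walk through the handling before scaling that up. The spin and filter remove cells and cell-associated virus, and the membrane may adsorb some particles. Could salts, mucins or meconium also survive extraction and inhibit amplification, unnoticed by the PBS and stool controls? They could, but clear term fluid is mostly water, and washed magnetic glass particles should remove most inhibitors. More importantly, those losses are already built into the pilot's yield. They would make me cautious about true prevalence, but would only change recruitment if they differed in the larger cohort.

Next I think about what gets through. With no nuclease step, free human DNA reaches the libraries, so endogenous retroviral sequences could be labelled as viral. I would expect those in most samples, though, and host filtering should remove them. Inherited HHV-6, at roughly 1% of people, is worth checking if that is the hit.

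Then there is collection, which no blank experiences. A caesarean can introduce maternal blood, and Phi29 favours the small circular genomes of anelloviruses, which many healthy adults carry. At roughly hundreds to thousands of copies per mL of plasma, 0.1% blood would contribute about one copy, which is unlikely to amplify reproducibly. A visibly bloody sample would be different, so I would aspirate through intact membranes and keep paired maternal plasma.

I would therefore budget for about 400 women, since 20 divided by 0.05 is 400. That gives only about even odds of reaching 20, whereas roughly 520 gives a 90% chance if the rate really is 5%. The larger uncertainty is having just two positives: the 95% interval of about 0.6–17% corresponds to roughly 120–3,300 women. I would fund recruitment in stages, re-estimate after 150–200, and stop at 20 confirmed positives.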